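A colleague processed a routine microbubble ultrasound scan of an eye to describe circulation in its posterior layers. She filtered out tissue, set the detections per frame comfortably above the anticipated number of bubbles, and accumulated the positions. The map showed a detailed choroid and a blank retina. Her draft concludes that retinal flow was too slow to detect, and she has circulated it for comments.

The conclusion is premature. A detection quota favors bright peaks, including artifacts, and can exclude an entire dim layer despite exceeding the bubble count. This effect is only thinly documented, so she should test it by lifting the quota alone and looking for coherent retinal vessels above the vitreous background.

Lifting it also lets noise through. Reportable densities require motion correction, tissue filtering, subtraction of the vitreous intensity's standard deviation and directional separation, all before unrestricted localization. Meanwhile, her draft should say that retinal vessels were not reconstructed with these settings.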